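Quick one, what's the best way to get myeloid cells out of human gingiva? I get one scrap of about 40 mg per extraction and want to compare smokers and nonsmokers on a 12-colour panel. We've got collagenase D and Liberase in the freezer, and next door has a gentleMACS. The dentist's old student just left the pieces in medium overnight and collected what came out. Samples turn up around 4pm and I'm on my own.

I'd digest with collagenase D and DNase, stain and fix that evening, and acquire next morning. Allow about three hours. Overnight crawl-out favours migratory cells, leaves most macrophages behind and changes activation markers, so it could distort your smoking comparison.

Collect into cold medium, rinse off the blood, blot and weigh. Mince to under 1 mm in a tube containing 1 ml RPMI with 2% FCS, 2 mg/ml collagenase D and 100 µg/ml DNase I. Shake at 37°C for 45 to 60 minutes, pipetting with a wide-bore tip halfway. Add cold buffer with 5 mM EDTA, press through a wetted 70 µm strainer, rinse well and spin at 400 g for five minutes. Skip gradients and the gentleMACS, as both risk losing too much from a scrap this size.

Stain everything in one well, with fixable viability dye, Fc block and then antibodies for 25 minutes in the cold. Fix in 1 to 2% formaldehyde for 15 minutes, wash and refrigerate in the dark. Add counting beads and run the whole sample to get cells per mg. Expect thousands to tens of thousands of leukocytes, depending on inflammation, so rare DC subsets may be thin. Include CD45 and CD66b or CD15, since neutrophils can dominate the percentages.

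If practice pieces digest poorly, try Liberase at about 0.1 mg/ml, ideally TL, which is lowest in neutral protease. Either way, put some blood leukocytes through the digest and fixation first to see which markers suffer. If evenings are impossible, hold the tissue intact in medium at 4°C and digest first thing, accepting some neutrophil loss. Use the same schedule and enzyme lot for everyone.

Ask the dentist to record the site, reason for extraction and periodontal status, because inflammation could easily outweigh smoking. Also check unstained cells from a few donors in each group, as macrophage autofluorescence may differ and pass for marker expression.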